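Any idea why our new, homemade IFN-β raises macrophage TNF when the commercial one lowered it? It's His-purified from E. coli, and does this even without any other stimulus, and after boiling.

Your preparation is almost certainly contaminated with endotoxin. LPS from E. coli readily carries through nickel purification, induces TNF by itself and survives boiling that inactivates IFN-β.

To confirm it, run an LAL or recombinant factor C assay on several dilutions, aiming for below about 0.01 EU/ml in the final culture. Also test the prep on cells with and without polymyxin B (10 µg/ml, preincubated for 30 minutes), alongside an LPS control. If TNF persists while that control is blocked, suspect bacterial lipoproteins acting through TLR2 as well.

There are three practical fixes:

- For the next batch, wash the bound protein with about 50 column volumes of cold buffer containing 0.1% Triton X-114, then at least 20 without detergent before eluting. Use fresh resin and endotoxin-free buffers and plastics.
- For the existing batch, try an endotoxin removal resin, then remeasure the protein, since IFN-β is sticky and losses can be large.
- If contamination persists, express it in HEK293 cells or return to the commercial protein.

A clean batch should induce essentially no TNF alone, and its ability to induce phospho-STAT1 should disappear on boiling. Match it to the commercial protein by activity before repeating your experiment, because some may be misfolded.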